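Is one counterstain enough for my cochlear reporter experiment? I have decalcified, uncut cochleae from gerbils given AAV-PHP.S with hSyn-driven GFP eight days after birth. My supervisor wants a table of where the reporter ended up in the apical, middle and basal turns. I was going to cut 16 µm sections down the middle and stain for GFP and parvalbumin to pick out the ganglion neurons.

Add calretinin to identify inner hair cells, but above all change your cutting plane. In gerbils injected as pups, that construct can light up the majority of inner hair cells, neuronal promoter notwithstanding. Your planned sections would show just a handful, making a negative finding unconvincing.

Use a vibratome to take approximately 220 µm slabs perpendicular to the modiolus. You will then see a run of hair cells and their ganglion neurons together. Stain, clear and take confocal stacks, and give your table positive and total counts for both cell types in each turn.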